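When you judge whether a continuous variable has one mode or several, R's default `vioplot` can hide real modes. It draws one bulge for two equal Gaussian groups about 2.5 within-group standard deviations (SD) apart, even with tens of thousands of points, and can also miss bimodality in real data. Trust that bulge and you could report two groups as one.

Oversmoothing is the likely explanation, though the way the package evaluates or draws the density could be responsible. Cross-check with other methods instead of only narrowing the bandwidth.

Default `vioplot` remains fine for reading the median and quartiles from its inner box. Default ggplot2 and seaborn violins do show large, equal Gaussian groups from about 2.5 SD apart, as does the mirrored density plot, `DataVisualizations::MDplot`. Hartigan's dip test detects them at about the same separation, but does not reliably catch closer modes. These thresholds are not established for smaller samples or unequal or non-Gaussian groups. Cross-checking is cheap, so do it there too.

Choose the second plot carefully. Default bean plots, ridgeline plots, histograms and, to a degree, seaborn violins can show false modes in uniform data where `MDplot` does not. Even `MDplot` may exaggerate modes, so distrust small ripples. Bean plots, ridgeline plots and seaborn violins also draw density beyond hard limits, so compare any shape with the quantiles and data range.

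If test and plot disagree, simulate uniform, one-group and two-group data at your sample size, with separations of 2 to 3 SD and about 100 repeats per setting. Applying the same functions shows which method misses or invents modes for those shapes, and what separation you could detect. If neither finds several modes in your data, write "no evidence of multimodality" instead of "unimodal". Equal Gaussian groups less than 2 SD apart have just one peak, so one mode never proves one population.

Before describing a distribution's modes, run `diptest::dip.test(x)` on unrounded values and replot with `MDplot` or ggplot2's `geom_violin`. When the p-value is small and the new plot shows several peaks, disregard the single bulge and report multimodality, naming the test and plotting function.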